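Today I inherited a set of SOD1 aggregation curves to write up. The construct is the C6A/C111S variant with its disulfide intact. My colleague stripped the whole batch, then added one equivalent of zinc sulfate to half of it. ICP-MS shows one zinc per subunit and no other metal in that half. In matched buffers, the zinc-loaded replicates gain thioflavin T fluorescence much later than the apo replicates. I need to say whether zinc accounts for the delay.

Could adding the metal have changed anything else? That worry arises when copper meets free cysteines and oxidizes them, which metal analysis cannot see. This sample received only zinc, which is redox-inactive, and the variant has no free cysteines anyway. I can take the comparison at face value.

I'll subtract the blanks, extract lag times by the same rule for every well, and report the medians and spread alongside the zinc occupancy. My conclusion will be that zinc binding delays aggregation of this variant under the conditions we used.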